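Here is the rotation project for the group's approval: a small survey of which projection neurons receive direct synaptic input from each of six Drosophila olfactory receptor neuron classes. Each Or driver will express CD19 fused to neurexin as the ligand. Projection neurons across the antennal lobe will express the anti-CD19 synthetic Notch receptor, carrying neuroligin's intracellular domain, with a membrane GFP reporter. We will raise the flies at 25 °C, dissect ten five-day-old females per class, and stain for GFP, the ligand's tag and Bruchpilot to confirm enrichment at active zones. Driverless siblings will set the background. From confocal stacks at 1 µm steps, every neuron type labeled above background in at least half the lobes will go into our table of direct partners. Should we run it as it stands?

We need GFP to mean that a neuron receives a synapse, so let's work out what else could switch it on. The receptor might fire without ligand, but our driverless siblings measure that. Neurexin might bind neuroligin and bias the pairing, but our receptor carries only neuroligin's intracellular part, so recognition depends on CD19. Growing axons might label cells they brush past during development, but Or drivers generally come on late, after glomerular targeting is largely complete, which makes that a lesser worry.

Now consider the ligand in the adult. It is made continuously under a driver, travels down the axon and enters the membrane. Neurexin should concentrate it at active zones, but some may remain along shafts and elsewhere on the terminals. Within a glomerulus, those membranes are packed against dendrites, including some that receive no synapse from them. A receptor on such a dendrite needs only to bind CD19 and be pulled to trigger cleavage. It has no way to test for transmitter release, and its neuroligin tail likewise favors synapses without guaranteeing confinement. Over several days, modest contact could produce enough GFP to fill the cell.

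Would our checks catch that? Bruchpilot staining can show enrichment, but enrichment leaves room for a functional pool elsewhere. Driverless flies have no ligand, so they cannot reveal it. Stacks at 1 µm steps cannot distinguish a synaptic cleft from touching membranes, and requiring half the lobes will not help much, because stereotyped anatomy makes incidental contacts reproducible too.

We can expect the cognate uniglomerular neurons to be true partners. The risk falls on the interesting additions, such as multiglomerular neurons or those from neighboring glomeruli. We cannot say that false labeling will occur, but I am confident this design could not distinguish it from a new connection.

So we should keep the crosses and imaging, but change the rule for the table. We will list labeled types as candidate partners, and call one direct only when we can match it to a type receiving synapses from that receptor neuron class in the public electron microscopy connectome.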